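Dear student,

A knockdown is meant to reveal a gene's job by removing its message. But the liver cancer line HepG2 has almost no message for the enzyme NSD1 to begin with, so an uneventful knockdown can be misread as evidence that other enzymes cover for it.

Similarly, yeast researchers rank enzymes by how well they restore a deletion strain's growth. An old strain may grow slowly regardless, possibly because earlier engineering rearranged its chromosomes, and then good and poor enzymes tie. In both cases, the stock's past is read as today's result. Now to your proposal.

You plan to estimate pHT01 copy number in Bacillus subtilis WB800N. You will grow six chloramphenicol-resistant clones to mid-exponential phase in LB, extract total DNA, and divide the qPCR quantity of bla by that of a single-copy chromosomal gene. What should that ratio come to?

You too are trusting an unmeasured baseline, although your host has something extra where theirs fell short. Its chromosome holds a pBR322-derived plasmid, with bla, the ColE1 origin and broken cat. Expect a ratio roughly one too high. The vector can also recombine into those sequences, so a resistant clone with no free plasmid could seem to maintain a copy or two.

I would use KO7, which lacks these remnants. If you need WB800N, choose an amplicon absent from the untransformed host. New primers won't distinguish integrated vector, so also miniprep each clone, and measure only those showing free plasmid and the full digest pattern.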